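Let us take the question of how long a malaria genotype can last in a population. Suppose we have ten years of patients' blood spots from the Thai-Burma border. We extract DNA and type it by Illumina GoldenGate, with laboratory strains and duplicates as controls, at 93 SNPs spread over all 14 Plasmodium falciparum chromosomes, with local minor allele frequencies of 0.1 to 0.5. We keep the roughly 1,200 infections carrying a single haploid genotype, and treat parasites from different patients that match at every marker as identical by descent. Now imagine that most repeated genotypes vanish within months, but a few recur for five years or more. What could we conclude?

We could conclude that most genotypes are short-lived among sampled patients, while a few clonal lineages persist for at least five years. Could 93 markers make unrelated parasites look identical? Even with every minor allele frequency at 0.1, two parasites match at one SNP with probability 0.82, and at 93 roughly independent SNPs about once in a hundred million comparisons. Our roughly 720,000 pairs would yield fewer than 0.01 chance matches, so we can trust that the repeats reflect shared descent. Because the parasite reproduces sexually in every mosquito passage, these lasting lineages must have repeatedly self-fertilised, as we expect where transmission is low and mixed infections are uncommon.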